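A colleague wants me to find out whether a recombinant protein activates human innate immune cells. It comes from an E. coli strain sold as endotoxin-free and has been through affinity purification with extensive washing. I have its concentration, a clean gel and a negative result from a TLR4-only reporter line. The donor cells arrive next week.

Above all, I must treat this protein with polymyxin B resin, whatever the strain's label says. The resin can strongly reduce bacterial stimulants that a TLR4 assay misses but monocytes notice. Lipoproteins are the likely culprits, though that is unproven.

The protein goes into phosphate-buffered 150 mM NaCl, pH 7.4, at 1 mg/ml, with a sample set aside. It then tumbles for 8 hours at room temperature with 200 µl of resin per milligram, prewashed twice in endotoxin-free PBS. Bead removal, sterile filtration and a new concentration reading follow. Support for these settings is limited, so a small portion goes first.

To judge success, I need THP-1 NF-κB reporters with added CD14, TLR4 and MD2, since sensitivity to synthetic TLR2 ligands alone does not ensure sensitivity to these impurities. I will compare equal concentrations before and after treatment, looking for buffer-level fluorescence at the working dose. Lingering activity calls for fresh resin or mammalian expression. The donor cells will also get an empty-vector preparation handled identically.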